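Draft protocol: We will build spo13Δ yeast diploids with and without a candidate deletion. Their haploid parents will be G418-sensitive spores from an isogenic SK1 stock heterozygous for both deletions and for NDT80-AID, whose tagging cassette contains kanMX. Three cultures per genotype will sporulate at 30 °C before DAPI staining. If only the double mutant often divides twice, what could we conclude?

Comments: The pedigree includes a tagged regulator of the process being scored. A tag can deplete its protein enough to matter in mutants alone, so sharing it among strains is no control. Even without auxin or TIR1, a degron lowers Ndt80 about tenfold, barely affecting normal cells but letting many spo13Δ cells divide twice. Another deletion can then get undue credit.

That requires the cells to inherit the tag. G418-sensitive spores lack the cassette, so these diploids make ordinary Ndt80. The result would support suppression by the candidate deletion, and no tag controls are needed.

1. Build the diploids as drafted.
2. Count the fraction dividing twice in each culture.
3. Subtract the single mutant's fraction from the double's, and report that as the deletion's effect, with uncertainty from the independent cultures.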